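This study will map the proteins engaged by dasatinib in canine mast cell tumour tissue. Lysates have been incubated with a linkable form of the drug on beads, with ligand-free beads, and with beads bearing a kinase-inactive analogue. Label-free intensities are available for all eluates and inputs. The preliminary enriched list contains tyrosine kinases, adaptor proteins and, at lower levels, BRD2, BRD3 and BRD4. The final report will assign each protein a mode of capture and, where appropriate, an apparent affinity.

**Background.** Enrichment will be calculated against ligand-free beads. Analogue binders will not be subtracted, because losing kinase activity need not abolish bromodomain binding.

**Provisional assignment.** BRD2, BRD3 and BRD4 will be recorded as putative direct binders, probably through their bromodomains, with indirect capture not excluded. Chemically varied ligands enrich them together, including VI16743 and, more weakly, linkable dasatinib. Neither a recovered partner kinase nor the absence of a recognizable acetyl-lysine mimic will override this assignment. Annotating by known interactions would undercount targets, particularly as BRD2 and BRD3 lack BRD4's CDK9-recruiting motif.

**Verification.** The evidence for these beads is enrichment only. We will therefore compete separately with dose series of free dasatinib, a BET inhibitor and MgATP. Dasatinib competition will establish specificity alone. Displacement by the BET inhibitor with retention during kinase displacement will support direct binding, whereas tracking a kinase under MgATP will support indirect capture.

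**Affinity.** To correct for depletion, we will repeat the pulldown on the vehicle flow-through. For each protein, apparent Kd = dasatinib EC50 × (second pulldown intensity / first pulldown intensity).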